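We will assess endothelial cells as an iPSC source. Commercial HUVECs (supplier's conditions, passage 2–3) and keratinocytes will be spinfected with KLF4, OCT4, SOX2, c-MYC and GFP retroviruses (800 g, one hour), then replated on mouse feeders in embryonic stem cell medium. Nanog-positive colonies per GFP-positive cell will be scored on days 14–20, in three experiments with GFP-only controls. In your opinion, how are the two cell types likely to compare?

I'll start with the likely rates. Keratinocytes reprogram well with these four retroviruses, at very roughly 0.1–1%. Early-passage HUVECs are neonatal, divide about daily, take up retrovirus readily and already express KLF4, so I would guess roughly 1% or somewhat more. Keratinocytes may also lose ground by differentiating in the higher calcium of stem cell medium.

Could residual cord blood cells supply the HUVEC colonies? At 1%, 10,000 transduced cells give 100 colonies. Even if blood progenitors made up a generous 0.1% of the culture, those ten cells would each need to yield five colonies to explain half the count. They adhere poorly, are washed away during passaging, and need cytokines to cycle well enough for retroviral integration. Their realistic contribution is less than one colony, so I dismiss this.

I also wonder whether the count could saturate. Plating 100,000 transduced cells in a 10 cm² well could give 1,000 colonies, each with only 1 mm² of space. They would merge by day 14–20, as the feeders are also ageing, and compress any difference. A few thousand to 10,000 cells per well largely avoids that. I would measure the GFP-positive fraction at replating, before retroviral silencing sets in.

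I expect both cell types to yield Nanog-positive colonies, with HUVECs probably producing them earlier and at higher efficiency, perhaps by a few-fold, although that margin is rough and donor-dependent. GFP-only controls should give none, and the HUVEC colonies can reasonably be credited to endothelial cells.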